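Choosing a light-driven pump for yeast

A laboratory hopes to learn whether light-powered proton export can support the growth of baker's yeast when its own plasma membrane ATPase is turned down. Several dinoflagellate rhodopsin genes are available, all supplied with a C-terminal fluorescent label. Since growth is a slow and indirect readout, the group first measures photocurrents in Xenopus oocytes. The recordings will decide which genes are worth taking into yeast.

Screening only the supplied clones can discard a useful pump. Many rhodopsins accept a directly fused label, but a fluorescent protein or even a short peptide tag can extinguish activity, and a fluorescent cell surface offers no assurance to the contrary. Deleting the label solves only part of the problem, because poorly delivered protein also yields little current. Accept clones that respond clearly, and treat the rest as undecided while following this procedure.

1. **Prepare two alternatives.** This step matters most. One is the unlabelled rhodopsin, ending at its natural last residue. The other reads, from the N terminus: rat gastric H+/K+-ATPase β-subunit residues 1–105, Coccomyxa rhodopsin residues 1–10, the candidate without any predicted targeting peptide, the Kir2.1 Golgi trafficking signal, eYFP and the Kir2.1 endoplasmic reticulum export signal.
2. **Express them side by side.** Use a common batch of oocytes for both alternatives, the supplied clone and a characterized pump. Allow two to three days at 16°C with 1 µM all-trans-retinal after injecting roughly 30 ng of cRNA. Illuminate at voltages spanning −120 to +30 mV.
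3. **Locate the obstacle.** Activity gained solely by dropping the label indicates tag interference. Parallel gains in surface signal and current with the leader suggest a delivery problem. Uniform silence calls for a separate technique using unlabelled protein.
4. **Identify the ion.** Proton current continues with N-methyl-D-glucamine in place of sodium and aspartate in place of chloride. Between about pH 5.6 and 8.8, expect outward current that declines as the bath acidifies or the voltage falls. A change of sign suggests a channel. In that event, verify the sequence, particularly the conserved helix III arginine, where a single replacement can cause this behaviour.
5. **Transfer the right form.** Put the unlabelled gene into yeast unless the labelled one has demonstrated activity.

The elaborate construct is only a starting point. It derives from essentially one diatom protein, and whether the inserted signal acts through spacing, trafficking or both is unknown. Step 2 shows whether it benefits a given candidate.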